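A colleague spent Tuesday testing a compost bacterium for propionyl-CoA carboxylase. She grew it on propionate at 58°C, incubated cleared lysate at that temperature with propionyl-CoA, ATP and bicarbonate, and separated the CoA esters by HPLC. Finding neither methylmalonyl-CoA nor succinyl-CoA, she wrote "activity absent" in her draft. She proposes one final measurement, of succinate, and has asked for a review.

A UV trace shows only the product still attached to CoA. At 58°C, lysate may hydrolyze methylmalonyl-CoA almost as soon as it forms, so an active enzyme can leave no peak. Succinate cannot settle the matter, because hydrolysis may occur before the mutase ever acts.

Her next measurement should be methylmalonate itself. She should rerun the reaction with 40 mM [¹³C]bicarbonate, alongside controls omitting ATP or propionyl-CoA, and stop aliquots at 0, 5 and 10 minutes. These should be dried under nitrogen, kept away from hot acid, and silylated in equal volumes of MTBSTFA and dry acetonitrile for 30 minutes at 70°C.

On GC-MS, standards will distinguish methylmalonate from its isomer succinate by retention time. The labeled signal is the m/z 290 area minus roughly 0.24 times the 289 area, with the exact factor taken from unlabeled standard. An increase confined to the complete reaction demonstrates carboxylation, although it gives no rate without calibration.

How widely this loss occurs is uncertain, so she should also watch whether added methylmalonyl-CoA survives in her heated lysate. Meanwhile, "activity absent" should come out of the draft.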